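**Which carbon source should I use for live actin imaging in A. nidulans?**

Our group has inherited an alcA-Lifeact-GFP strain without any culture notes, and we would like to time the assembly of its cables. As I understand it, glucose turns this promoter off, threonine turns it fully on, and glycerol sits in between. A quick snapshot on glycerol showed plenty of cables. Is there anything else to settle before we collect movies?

**Accepted answer:** There is a fourth setting, and you need it: **2% threonine together with 0.01% glucose**. That combination expresses less than glycerol, whose intermediate level already gives enough Lifeact to stabilize cables and slow assembly around sixfold. Use it in minimal medium for both overnight growth at 28°C and filming. Pipette accurately, because 0.1% glucose leaves almost no signal and threonine alone creates stable meshes. The supporting evidence is modest, so confirm that your dimmer cables measure about 2–5 µm and extend at roughly 0.4–0.6 µm/s.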